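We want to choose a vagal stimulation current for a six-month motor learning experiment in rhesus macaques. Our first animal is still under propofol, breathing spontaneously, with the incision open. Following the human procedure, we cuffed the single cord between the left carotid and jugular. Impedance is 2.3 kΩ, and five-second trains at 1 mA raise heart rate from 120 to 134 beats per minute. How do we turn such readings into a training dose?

A dose can be derived only after establishing what produces the readings.

A cuff excites whatever it encloses, so approximately:

Heart rate change = sympathetic acceleration − vagal slowing.

The left vagal term is only a few percent, so sympathetic recruitment can flip the sign. In rhesus macaques, the sympathetic trunk usually adjoins the vagus and sometimes shares its covering. Your cord may therefore contain both, whatever its impedance.

Remove that contribution first. Trace the trunk under magnification, opening the shared epineurium if necessary while sparing fascicles, and exclude it from every coil. Evidence for cardiac reversal is thin, so check whether the acceleration disappears.

The remaining cardiac effect is too small for titration, which leaves breathing. Because slowing takes about 15 seconds, deliver 30-second biphasic trains (30 Hz, 100 µs per phase), resting at least 30 seconds before and after. Step upward from 0.2 mA until 100 × (respiratory rate − baseline) / baseline repeatedly falls below −20, usually near 1 mA.

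This establishes engagement, although sympathetic fibers may remain within the vagus. Before fixing the training dose, recheck awake from about two weeks, seeking reduced expired carbon dioxide during 10-second trains and stopping at discomfort.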